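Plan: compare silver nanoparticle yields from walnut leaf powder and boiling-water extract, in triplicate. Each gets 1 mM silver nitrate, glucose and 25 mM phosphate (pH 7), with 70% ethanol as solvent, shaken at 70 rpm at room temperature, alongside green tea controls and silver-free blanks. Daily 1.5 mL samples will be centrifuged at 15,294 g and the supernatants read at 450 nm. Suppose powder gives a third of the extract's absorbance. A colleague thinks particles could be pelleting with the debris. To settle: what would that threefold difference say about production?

Let's follow the silver through the spin. With a density of 10.5 g/mL, in solvent about 2.5 times as viscous as water, a 40 nm particle sediments roughly 3 mm per minute at 15,294 g. Ten minutes would largely clear those, while 10 nm particles would mostly stay up. So we can lose product even without debris.

Our medium makes this worse. Salt in 70% ethanol weakens charge stabilisation, and powder offers abundant surface for particles to grow on or stick to. We need only 20% recovery from powder against 60% from extract to get threefold from equal yields, which is quite plausible. Blanks and green tea controls won't measure that loss.

We should also expect 25 mM phosphate to precipitate much of the silver as silver phosphate, so silver in a pellet needn't be metallic.

The threefold difference therefore tells us that less 450 nm absorbing material stays suspended with powder, but it can't rank production. Our colleague's concern holds. We should compare full spectra after gentle settling and after spinning, check pellets for metallic silver by X-ray diffraction and for particles by electron microscopy, and repeat without phosphate. To compare yields, we need metallic silver quantified in both fractions.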